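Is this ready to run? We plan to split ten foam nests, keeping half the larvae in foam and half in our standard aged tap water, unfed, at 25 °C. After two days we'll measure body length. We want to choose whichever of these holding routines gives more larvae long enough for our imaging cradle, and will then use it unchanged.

One of your unfed groups will be somewhere that could feed it, and an unrecognised supply can get its effects credited to something else. Even in water that looks clean, larvae can fill their guts and pass feces within two days, while siblings in foam stay full of yolk. Anyone attributing a size difference to faster or more efficient yolk use must therefore inspect both groups' guts.

That error needs a claim about where the growth came from, and you are making none. A larva that reaches the required length fits your cradle whatever nourished it, and any incidental food is part of the routine you would adopt.

Run it as written. Assign larvae randomly within nests, compare the proportions reaching your length threshold nest by nest, and choose the routine that delivers more.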